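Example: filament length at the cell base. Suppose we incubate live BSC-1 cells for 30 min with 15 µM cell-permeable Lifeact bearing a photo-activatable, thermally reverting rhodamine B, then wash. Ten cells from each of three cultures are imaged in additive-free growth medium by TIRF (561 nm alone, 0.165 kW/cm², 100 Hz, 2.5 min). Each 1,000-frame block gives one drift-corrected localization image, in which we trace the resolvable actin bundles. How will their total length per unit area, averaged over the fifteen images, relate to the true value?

Each image takes 10 seconds and the recording lasts 150 seconds, so bleaching could make later bundles look broken. At this intensity, an active rhodamine is excited roughly 10^5 times per second and might survive for seconds. However, most of the probe is in a dark form that barely absorbs 561 nm light, and TIRF illuminates only the bottom 100 to 200 nm of a cell several micrometres thick. Lifeact exchanges within about a second, allowing fresh probe to replace bleached molecules.

An intracellular concentration of a few micromolar would provide roughly several million molecules. Even 100 localizations per frame would total only 1.5 million, with many coming from repeat detections, and thermal reversion returns unbleached molecules to the pool. Localization counts may decline, but traced length changes little until bundles become too sparsely sampled to follow, which would require severe depletion.

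Movement is also a small concern. Basal bundles shifting by roughly a few nanometres per second blur by tens of nanometres per image, which affects width much more than length.

The average should therefore be close to the true length per unit area of resolvable basal bundles, with little downward trend across the fifteen images. It will not include the finer, unresolved filament network.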